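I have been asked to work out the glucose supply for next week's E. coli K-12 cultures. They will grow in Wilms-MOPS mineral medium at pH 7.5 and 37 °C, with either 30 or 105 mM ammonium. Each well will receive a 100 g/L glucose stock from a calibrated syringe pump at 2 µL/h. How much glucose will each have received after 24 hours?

Does the ammonium matter here? Above roughly 20 mM, it about halves measurable glucose delivery from standard 96-well FeedPlates holding this medium, without cells, at this pH and temperature. Those plates feed from glucose crystals embedded in silicone, and I would calibrate one in my actual medium.

My glucose comes through a pump, though, so flow and stock concentration set the supply. The usual calculation holds: mass equals concentration times flow times time. That gives 0.1 mg/µL × 2 µL/h × 24 h = 4.8 mg. I will enter 4.8 mg per well for both ammonium levels.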